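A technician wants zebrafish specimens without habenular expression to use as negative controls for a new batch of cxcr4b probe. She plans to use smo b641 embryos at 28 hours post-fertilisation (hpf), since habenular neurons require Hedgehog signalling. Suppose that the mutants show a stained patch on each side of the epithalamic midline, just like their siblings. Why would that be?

**1. Why would the mutants have patches?**

Bilateral cxcr4b patches persist in smo b641 at this age, so they are no reason to reject the probe. The likeliest explanation is that they are pineal projection neurons, since the location fits and pineal neurons can form without receiving Hedgehog. A less likely possibility is that they also contain habenular precursors that need Hedgehog to persist.

**2. Does the resemblance to siblings mean that the habenulae are normal?**

No. Even wild types at 28 hpf have only a few recognisable habenular cells on the left, if any. There is hardly any habenular signal for a mutant to lack.

**3. Which specimens should she use?**

She needs 36 hpf embryos, preferably smo hi229, in which habenular loss is established. Ignoring the pineal, she should look for lateral domains in stage-matched siblings and their absence in mutants whose eyes still stain. This reveals loss without identifying the early patches. She should confirm with brn3a in clutchmates at 48 hpf, then adopt the 36 hpf mutants as her controls.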